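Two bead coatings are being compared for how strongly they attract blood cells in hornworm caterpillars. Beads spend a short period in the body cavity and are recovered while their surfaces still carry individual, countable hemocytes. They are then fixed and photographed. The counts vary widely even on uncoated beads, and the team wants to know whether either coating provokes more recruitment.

Suppose a bead emerges with L casually attached cells and R firmly attached recruits. If each wash retains fractions a and b of these populations, the expected count after n washes is approximately

C(n) = L × aⁿ + R × bⁿ.

At n = 0, variation in L can bury a difference in R, so preserving every cell gives a poor comparison. With violent washing, both fractions are small and all beads look bare. If gentle washing makes a much smaller than b, an intermediate count mainly reflects R. Heavier proportional loss from control beads is therefore the expected signal.

To find that window, count uncoated beads and a known recruiting surface after zero through five gently rotated 10-minute washes. Three or four is a starting guess. Select the point where uncoated counts settle low and the positive surface retains cells, including any staining washes in the total. Apply it unchanged to new beads, and report wash-resistant cells with wash number, duration and agitation.

The model borrows from fly discs, where adhesion is inferred and findings vary among labs. Your curve must establish whether beads have such a window.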